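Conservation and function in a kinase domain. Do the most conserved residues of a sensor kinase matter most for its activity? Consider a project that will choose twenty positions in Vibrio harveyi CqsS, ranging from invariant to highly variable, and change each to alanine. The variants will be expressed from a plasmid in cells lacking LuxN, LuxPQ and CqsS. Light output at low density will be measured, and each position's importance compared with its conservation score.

Most people would begin by plotting light against conservation and calling the dark mutants tolerant. This can make important conserved residues look dispensable. The ATP-site variants H324A and S374A fully repress light in this system, yet autophosphorylate far less than wild type when purified. The difference rests on reproducible gel bands, so no rate can be quoted. Importance should therefore be scored with a direct assay alongside the reporter.

1. Calibrate the reporter with wild type, weak H324A and inactive N320A. If H324A looks normal, compare all three at native and reduced expression, and adopt any condition that separates it from wild type.
2. Measure the panel at matched low density. Check bright variants by western blot, because a missing receptor looks like a dead one.
3. Purify every normal-looking variant alongside the controls. This step does most to protect the comparison, so allow time for membrane-protein preparation.
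4. Incubate equal amounts with [γ-32P]ATP, stop the reactions at matched times, and run SDS-PAGE without boiling the samples. Compare labeled bands relative to protein loaded, and repeat.
5. If H324A never separated in cells, perform the labeling at both low and millimolar ATP, with wild type at each. Rescue implicates the assay conditions. A persistent defect leaves open both reporter masking and rescue by the native membrane.
6. Classify the expressed variants as inactive in cells, impaired in vitro, or similar to wild type in both tests.

Can reduced expression be counted on to expose weak variants? It cannot, as its usefulness remains unproven. Residual activity probably suffices for full repression, but the cell might instead largely correct the defect. The direct assay does reveal missed defects, although it cannot give activity in cells.

Compare conservation across the three classes, and withhold the word "tolerant" from any position tested only by light.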